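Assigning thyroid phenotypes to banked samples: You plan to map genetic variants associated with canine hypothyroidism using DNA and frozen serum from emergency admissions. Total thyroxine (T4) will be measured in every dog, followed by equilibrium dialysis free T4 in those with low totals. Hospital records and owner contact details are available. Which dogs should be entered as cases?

**Likely fault:** Counting every dog with two low values can put unaffected animals among your cases. Acutely ill dogs with low total T4 can also have low dialysis free T4 without thyroid disease.

**Fix:** Require confirmation after recovery. Search the records for later testing, or invite recovered dogs back. For new admissions, two to four weeks after discharge is workable. Rerunning the banked tube still measures a sick dog.

**Local check:** Laboratories disagree, with reportedly about 40% to 97% of apparently unaffected dogs in this subgroup testing normal. Request your laboratory's rate specifically for sick dogs with low total T4 that were later cleared, because including normal totals inflates it. Failing that, count admission results from roughly 20 such dogs, followed irrespective of free T4. Use similarly stored sera, since freezer storage might affect readings, although that has not been demonstrated. If lows are common, give them little weight when choosing dogs to recall.

**Decision:** Enter confirmed dogs as cases, and code low results without follow-up as phenotype unknown.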